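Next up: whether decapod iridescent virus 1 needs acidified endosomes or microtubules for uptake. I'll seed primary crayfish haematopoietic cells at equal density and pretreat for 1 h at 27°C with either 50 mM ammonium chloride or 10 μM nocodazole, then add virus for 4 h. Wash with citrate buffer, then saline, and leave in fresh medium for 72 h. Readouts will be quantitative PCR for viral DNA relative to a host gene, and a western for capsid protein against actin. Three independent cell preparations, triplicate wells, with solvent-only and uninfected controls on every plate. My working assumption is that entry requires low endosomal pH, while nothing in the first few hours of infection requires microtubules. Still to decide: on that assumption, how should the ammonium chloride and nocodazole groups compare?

The qPCR counts viral genomes and the western detects capsid protein, whether or not either came from productive infection. With no successful entry, residual or endosome-trapped inoculum would still give some signal. After washing and 72 hours of replication, however, controls should stand well above that floor.

Cell damage could lower both signals and imitate an entry block, particularly with 50 mM ammonium chloride. Yet exposure lasts only five hours, and normalising to a host gene and actin largely corrects for cell loss. A large false reduction would require lasting impairment of the surviving cells, which is less likely after a short, reversible treatment. Viability in drug-only wells would check this.

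Reversibility itself matters more. Microtubules regrow after nocodazole removal, so any later need for them in assembly should be met. Endosomes also reacidify, and internalised virions sheltered from the citrate wash could then resume entry. This could narrow the difference appreciably. Erasing it would require most of the normal dose to accumulate inside and remain in an entry-competent compartment, or both cultures to reach a plateau. Ammonium chloride also disturbs endosomal sorting and receptor recycling, while particles left at or returned to the surface are stripped, so partial recovery is the more reasonable expectation.

On the stated assumption, the ammonium chloride group should show less viral DNA and capsid protein than the nocodazole group, which should resemble its solvent control. The reduction will probably be incomplete. A weak effect at 72 hours would call for a first-cycle sample, with ammonium chloride maintained after washing, before rejecting pH dependence. A clear reduction would support a need for acidification in productive entry, though not necessarily in physical uptake.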